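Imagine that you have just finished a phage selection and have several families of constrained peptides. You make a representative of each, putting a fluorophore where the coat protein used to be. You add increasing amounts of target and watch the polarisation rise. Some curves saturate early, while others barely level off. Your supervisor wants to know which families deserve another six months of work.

Measure each peptide unlabelled before you abandon its family. Ideally, make three versions: one bare, one with dye at the N-terminus and one with dye at the C-terminus. On a small budget, make the bare one and a single conjugate.

Why bother, when that end has already carried an entire phage? Because size is only part of the chemistry. A dye and its linker might clash with the target or alter the peptide's shape, and multiple copies on phage might have concealed a cost of attachment. A nanomolar binder can then look micromolar while giving beautifully reproducible curves.

So titrate target into about 1 nM of each conjugate, and look for differences beyond replicate scatter. Measure the bare peptide by surface plasmon resonance, or by competition fitted with the full equilibrium model. Rank on that value, and keep a tracer that matches it within a few-fold.

The evidence here is narrow. It establishes neither a mechanism nor a generally safer end, which is why you check your own peptides.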